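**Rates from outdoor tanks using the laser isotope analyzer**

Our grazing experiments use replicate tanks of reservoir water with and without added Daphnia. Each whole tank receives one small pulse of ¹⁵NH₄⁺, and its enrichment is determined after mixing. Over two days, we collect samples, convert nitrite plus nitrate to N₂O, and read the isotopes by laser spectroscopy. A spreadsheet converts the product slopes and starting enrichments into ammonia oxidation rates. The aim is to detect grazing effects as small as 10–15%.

1. **Regard the spreadsheet's output as apparent rates.** Animals and microbes release unlabeled ammonium, so its ¹⁵N fraction, F, falls after the pulse. The output is approximately the true rate multiplied by average F over starting F. Tanks with faster recycling can thus seem inhibited. Large volumes and precise optics do nothing to prevent this.

2. **Do not accept a result on fit quality.** Replicate tanks share the bias. Even when F decays to half, the product curve looks nearly straight while the rate comes out more than a quarter too low.

3. **Collect ammonium for isotope analysis at every visit, if possible.** Divide each tank's product slope by its own time-averaged F. This directly repairs the faulty assumption, whereas a factor borrowed from another tank may not.

4. **Assign parallel tanks to labeled nitrite at both grazing levels.** These receive ¹⁵NO₂⁻ and ordinary ammonium, while the others receive ¹⁵NH₄⁺ and ordinary nitrite. Keep doses identical so that only the label's position differs.

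5. **Analyze nitrite and nitrate separately on about four occasions, beginning at zero.** Both concentration and enrichment are needed. Destroy nitrite in the nitrate aliquot with sulfamic acid before conversion, or its label will be counted as nitrate.

6. **Calculate the independent rate.** In nitrite-labeled tanks, newly formed nitrite is unlabeled however quickly ammonium recycles. Taking f as the interval's average nitrite ¹⁵N fraction, use:
   - Nitrite oxidation, N = Δ[¹⁵NO₃⁻]/(f × Δt).
   - Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N.

7. **Balance the label.** Nitrate should gain the ¹⁵N that nitrite loses, because other nitrite sources or sinks, including wall algae, violate the equations. Very slow oxidation in a large nitrite pool may be unresolvable.

8. **Account for substrate supply.** Excretion may raise ammonium concentrations. If they differ or are subsaturating, also compare first-order constants by dividing rates by ammonium concentration.

9. **Report a modest grazing effect only when step 3 or 6 supports it.** A gap between methods that changes with grazing points to a treatment-dependent bias.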